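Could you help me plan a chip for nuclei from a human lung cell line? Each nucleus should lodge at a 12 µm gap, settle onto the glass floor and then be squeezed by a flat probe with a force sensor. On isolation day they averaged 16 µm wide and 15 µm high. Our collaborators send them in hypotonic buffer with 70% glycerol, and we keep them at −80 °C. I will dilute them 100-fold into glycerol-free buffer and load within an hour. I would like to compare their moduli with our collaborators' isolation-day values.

Revisit the gap first. Nuclei from such stocks can stay much smaller even after the glycerol is diluted away, so many of yours could slip through an opening based on isolation-day dimensions.

1. Draft the chip using 0.74 times the fresh width and 0.67 times the fresh height. That predicts nuclei about 12 µm wide and 10 µm high. Make the gap narrower than the corrected width, and add any chamber clearance afterwards.

2. Get your own factors before fabrication. Mine are thinly supported and do not cover fixed nuclei, nuclei frozen within cells or other media. Have one preparation split, and measure at least 20 fresh and 20 thawed nuclei on glass in your running buffer. Look again an hour after thawing, since it is unclear whether they slowly recover.

3. Take width as the mean of the long and short optical axes. Measure height independently, since adhesion flattens nuclei. Use a calibrated stack, or the difference between atomic force microscope contact positions on the nucleus and the nearby glass.

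4. Lay out the traps for the whole thawed distribution. Expect individuals to differ by a few micrometres, which may call for more than one gap size.

5. Analyse each compression with that nucleus's geometry. If R is half its width and h its height, the adhesive contact radius is √(R(2R − h)). Enter this in a two-plate contact model that includes adhesion.

6. Compare moduli only at the same storage history, indentation and frequency, and plot them against size. Smaller nuclei tend to have higher apparent moduli, and by extrapolation this shrinkage could roughly double yours. Ask your collaborators for values from thawed aliquots, and run a fresh control to test the effect. Seeing the familiar softer, more viscous response at shallow indentation will not settle the matter, because shrunken nuclei can show it too.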